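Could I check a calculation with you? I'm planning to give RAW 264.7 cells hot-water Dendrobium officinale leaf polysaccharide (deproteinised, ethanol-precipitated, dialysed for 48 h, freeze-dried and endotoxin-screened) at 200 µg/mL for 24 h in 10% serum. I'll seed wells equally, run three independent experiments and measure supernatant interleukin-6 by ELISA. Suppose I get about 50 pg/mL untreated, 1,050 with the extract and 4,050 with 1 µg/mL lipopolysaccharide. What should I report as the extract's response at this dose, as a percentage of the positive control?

Both treated values include the basal secretion, so I'd subtract that first. The extract adds 1,050 − 50 = 1,000 pg/mL, and lipopolysaccharide adds 4,050 − 50 = 4,000 pg/mL. Contaminating endotoxin would be the usual worry with a plant polysaccharide, but you have screened for it, and the seeding, serum and timing are shared. I'd calculate the ratio within each independent experiment, then give the mean and standard deviation alongside the raw concentrations. On these figures, report that the extract at 200 µg/mL produced 25% of the baseline-corrected interleukin-6 response to 1 µg/mL lipopolysaccharide at 24 h.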